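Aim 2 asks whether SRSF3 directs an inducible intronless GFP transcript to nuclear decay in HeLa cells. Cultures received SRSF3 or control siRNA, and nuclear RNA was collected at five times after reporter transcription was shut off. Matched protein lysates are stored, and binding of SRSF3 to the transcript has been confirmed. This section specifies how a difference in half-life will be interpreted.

The conventional analysis would verify SRSF3 depletion and attribute slower decay to direct targeting. However, this knockdown also depletes the exosome adaptor NEXT in HeLa, which could stabilize the reporter irrespective of binding. Because the magnitude is poorly defined, we will quantify its subunits RBM7, ZCCHC8 and MTR4, together with SRSF3, RRP40 and a loading control, by western against serially diluted control lysate. If any subunit is reduced or unmeasurable, we will report direct or indirect promotion of turnover, stating that NEXT loss could account for some or all of the effect.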